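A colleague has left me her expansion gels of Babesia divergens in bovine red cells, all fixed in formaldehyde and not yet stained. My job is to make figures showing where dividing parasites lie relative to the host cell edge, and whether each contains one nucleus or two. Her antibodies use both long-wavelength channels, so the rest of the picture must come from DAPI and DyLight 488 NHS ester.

I need outlines, so I will try the ester at 10 µg/mL in PBS containing 3% BSA. In Plasmodium falciparum, that mixture traces host, parasite and nuclear membranes. Omitting BSA to spare the reactive dye gives dense organelles instead, even in blocked gels. Babesia needs its own validation, so I will split a gel and compare edge contrast with and without BSA in the dye mix. If nuclei acquire rims, I will compute DAPI minus NHS to separate close pairs in 3D, making sure their centres survive.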